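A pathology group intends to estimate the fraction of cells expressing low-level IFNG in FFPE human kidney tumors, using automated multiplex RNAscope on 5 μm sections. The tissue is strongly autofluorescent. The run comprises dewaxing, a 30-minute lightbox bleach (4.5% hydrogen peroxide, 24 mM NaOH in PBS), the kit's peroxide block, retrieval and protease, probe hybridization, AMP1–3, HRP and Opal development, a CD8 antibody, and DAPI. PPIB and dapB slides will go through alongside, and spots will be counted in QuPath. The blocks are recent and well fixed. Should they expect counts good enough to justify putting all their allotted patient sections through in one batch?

Peroxide at 4.5% is about 1.3 M, an enormous excess over the RNA in a 5 μm section. The 24 mM NaOH will be partly buffered by peroxide and phosphate, but I still expect a pH around 10. Small molecules cross that thickness in seconds, so the transcripts face essentially the full half hour of illuminated, alkaline oxidation before any probe binds. That risks both strand breaks and damaged bases. The kit's peroxide block is shorter and not alkaline, so its compatibility tells me little about this bleach.

How much loss could the measurement absorb? RNAscope tolerates some fragmentation because only a subset of its probe pairs must bind. But a cell with low IFNG might offer just one to three detectable transcripts. If half become undetectable, half the one-spot cells and a quarter of the two-spot cells turn negative. That directly lowers the fraction being estimated, and amplification cannot recover a missing target.

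Recent, well-fixed blocks largely remove my concern about starting RNA quality, but offer no assurance against damage on the slide. CD8 could stain well regardless, since it is a protein. The dapB slide will show false spots and would look excellent if the RNA were destroyed. PPIB is more useful, yet a fall from twenty spots to ten could still pass, and an outright failure would be discovered only after every patient section was spent.

Autofluorescence is a real reason to want the bleach, although amplified Opal spots are bright, and tissue background is usually lower in the far red. Background can be partly separated afterward, whereas lost RNA is gone.

They should not commit the whole batch on this protocol. I would first run adjacent sections of spare kidney tumor with and without bleaching, comparing PPIB and IFNG spots per cell against dapB. If counts hold up and background improves, they can proceed as planned. If counts fall, as I think likely, they should omit the bleach and read IFNG in a far-red Opal channel with the autofluorescence unmixed.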